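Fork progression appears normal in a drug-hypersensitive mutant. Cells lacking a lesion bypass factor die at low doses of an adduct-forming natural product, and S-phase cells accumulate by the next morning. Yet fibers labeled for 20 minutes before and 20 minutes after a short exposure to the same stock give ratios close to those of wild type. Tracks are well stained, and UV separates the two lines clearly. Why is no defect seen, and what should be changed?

Most likely, you are labeling before enough adducts have formed. Compounds needing metabolic activation, such as illudin S, can take hours to slow forks, even after washout, whereas UV damage is immediate.

Give CldU for 30 minutes, wash, and treat for one hour. Wash again and wait 0, 1 or 3 hours in drug-free medium before 30 minutes of IdU. The colors needn't touch, so divide median IdU length by median CldU length, with vehicle controls at each gap. The lag depends on the compound and cells, so take the shortest gap that separates the lines. Try a tenfold higher dose too, since a lethal dose can leave lesions far apart. Keep UV, with consecutive pulses, as the positive control.

Alternatively, forks may reprime past adducts, leaving gaps that ordinary fibers miss. Treat permeabilized cells with S1 nuclease (20 U/ml, 30 minutes, 37°C) before spreading. Greater S1-dependent shortening in the mutant would support this.

If both are negative, label at 8 to 16 hours and check EdU incorporation and γH2AX by flow cytometry, as the trouble may develop later. By then, short tracks may reflect fork collapse as well as slowing.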